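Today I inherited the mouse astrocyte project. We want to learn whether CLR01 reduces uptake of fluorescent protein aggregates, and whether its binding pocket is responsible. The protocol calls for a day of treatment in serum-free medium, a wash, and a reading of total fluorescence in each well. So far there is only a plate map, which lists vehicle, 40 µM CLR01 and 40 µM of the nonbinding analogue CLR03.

The 40 µM of CLR03 without serum stands out. In human fibroblasts, this control can impair viability above about 17 µM, although CLR01 is tolerated at 50 µM. Losing control cells would lower fluorescence and hide real inhibition. The evidence is slim and may not transfer to astrocytes, so I will titrate each compound under our conditions, using MTT and nuclear counts, with 90% of vehicle as my cutoff. I will pair doses only below both ceilings. Higher tolerated CLR01 doses get compared with vehicle, leaving the pocket's role at those doses open.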